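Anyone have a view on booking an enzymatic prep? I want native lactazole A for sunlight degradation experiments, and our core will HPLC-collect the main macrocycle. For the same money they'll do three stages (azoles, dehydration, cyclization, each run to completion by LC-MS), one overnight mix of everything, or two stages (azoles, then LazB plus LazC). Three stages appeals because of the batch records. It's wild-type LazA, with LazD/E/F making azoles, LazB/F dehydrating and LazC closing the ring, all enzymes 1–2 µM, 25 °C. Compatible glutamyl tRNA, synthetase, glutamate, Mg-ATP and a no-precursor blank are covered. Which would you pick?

Completion by LC-MS means that a starting mass has disappeared and the products have stopped changing. Collecting the main macrocycle means taking the most abundant cyclic product. Neither establishes that every residue carries the modification found in native lactazole A.

What would connect those records to the right molecule? All the azoles would have to form properly without any dehydration, and LazB/F would then have to accept the fully azole-modified peptide at every required serine. Three stages assumes that the pathway really divides that way.

There is reason to doubt it. These enzymes work on the same serine- and cysteine-rich core, and each modification changes the neighbouring substrate. A serine can become either an oxazole or dehydroalanine. Some dehydrations may need to precede a nearby azole, while some azoles may depend on earlier dehydration. LazF also serves in both azole oxidation and the elimination step of dehydration, so the two processes naturally run together. Driving one to exhaustion could remove an intermediate that the other needs.

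Would LazC reject the resulting mistakes? Not necessarily. It needs the two reacting dehydroalanines and suitable surroundings, but could close a ring with an unmodified serine elsewhere. The core could then deliver a clean analogue with convincing batch records. For sunlight experiments, a missing double bond or altered azole could change the very absorption and reactivity being measured.

Two stages does not escape this risk, since azole formation still finishes before LazB arrives. The overnight mix keeps all the activities available as transient intermediates appear. Is it short of anything? The tRNA, synthetase, glutamate and Mg-ATP are covered, the precursor is wild type, and the blank identifies reagent peaks. Competition between enzymes is a smaller worry on their natural substrate, which they ordinarily process together.

With equal prices, staging buys extra paperwork at the risk of imposing the wrong reaction order. I would book the single overnight mix of everything.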